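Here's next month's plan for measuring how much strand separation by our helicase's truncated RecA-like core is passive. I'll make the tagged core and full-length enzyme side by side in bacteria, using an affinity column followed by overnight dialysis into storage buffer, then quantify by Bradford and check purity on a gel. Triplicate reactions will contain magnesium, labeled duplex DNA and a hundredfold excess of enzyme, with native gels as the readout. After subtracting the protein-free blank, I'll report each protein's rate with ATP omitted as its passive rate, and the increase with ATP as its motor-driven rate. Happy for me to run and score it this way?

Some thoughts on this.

Your scoring depends on leaving out ATP being the same as having none. With catalytic amounts of enzyme that is usually close enough, because anything carried in is scarce relative to substrate. At a hundredfold excess, something present on just one percent of the protein is equimolar with your duplex.

What could come along? RecA-like folds can retain nucleotide from bacteria, and a single affinity step followed by dialysis removes free ATP much more reliably than bound ATP. An active enzyme may hydrolyze it during preparation, which lessens the worry, but a truncated core may turn over slowly and retain a different amount. With magnesium present, that could support a limited round of separation on a short duplex. Bound bacterial nucleic acid could also alter activity or trap a released strand, and a trace host nuclease could produce faster bands resembling product. Neither Bradford nor a protein gel would reliably reveal any of these.

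The blank covers spontaneous melting, but it lacks everything the protein brings. Side by side purification doesn't cancel the problem either, since truncation can change what stays bound. Reannealing could lower your apparent rates, although dilute duplex should limit that. The excess itself is reasonable for measuring separation driven by binding.

I therefore wouldn't yet label the rate without ATP as passive. Carryover is a credible risk rather than a certainty, but it would inflate precisely the number you want and shrink the motor contribution. Add a high-salt wash and heparin or ion-exchange polishing to both preparations, checking the 260 to 280 nm absorbance ratio. Then compare the reactions lacking ATP with ones preincubated with hexokinase and glucose, allowing time for bound nucleotide to exchange. If the rate survives both steps and the product migrates as intact single strand, your scoring is reasonable. If it falls, use the depleted rate as your passive estimate.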